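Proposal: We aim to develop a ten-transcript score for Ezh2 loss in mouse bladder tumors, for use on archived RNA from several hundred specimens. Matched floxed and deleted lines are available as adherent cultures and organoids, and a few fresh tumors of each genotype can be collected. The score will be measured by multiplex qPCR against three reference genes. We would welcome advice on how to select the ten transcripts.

Review: This score may be built in one kind of material and applied to another, so the choice of discovery material matters most. The genes that come on without a repressor aren't a fixed set. They can vary with growth conditions, probably because the silencing mark outlasts the enzyme's removal at certain promoters.

The easy route would be to profile the adherent lines and favor well-known Hox targets. If those stay off in tumors, deleted specimens would be scored as intact. Mouse lung adenocarcinoma behaves this way: Hox derepression occurs in monolayers and not in tumoroids or tumors, and many signatures even reverse direction. Its null tumoroids still carry H3K27me3 at Hox promoters, while lineage genes like Foxp2 lose the mark and rise. Whether bladder does the same needs testing.

Select on the assumption that the response to Ezh2 loss may differ by system. Profile adherent cultures, organoids and freshly sorted tumor cells, confirming genotype by EZH2 protein and global H3K27me3, and make a separate contrast for each. Exclude any gene unexpressed in tumors of both genotypes, however well it performs on plastic. Retain those rising in both organoids and sorted cells at log fold change above 0.5 and FDR below 0.05. From these, give priority to genes whose organoid H3K27me3 peaks disappear or decline at least twofold, and test the score on independent tumors of known genotype before using the archive.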